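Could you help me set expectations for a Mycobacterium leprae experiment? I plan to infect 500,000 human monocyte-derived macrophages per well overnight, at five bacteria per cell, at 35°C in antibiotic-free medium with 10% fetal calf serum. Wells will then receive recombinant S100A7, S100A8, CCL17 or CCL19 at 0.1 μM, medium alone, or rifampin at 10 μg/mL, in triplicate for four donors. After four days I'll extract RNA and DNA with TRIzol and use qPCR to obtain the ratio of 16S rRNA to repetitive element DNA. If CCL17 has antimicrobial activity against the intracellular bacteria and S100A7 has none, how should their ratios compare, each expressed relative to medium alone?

Your ratio measures ribosomal RNA per bacterial genome. Dying M. leprae lose their RNA while the repetitive element DNA persists, so killing lowers the ratio. With a doubling time of about two weeks, growth contributes almost nothing over four days, and an inactive protein should leave the ratio where medium alone does.

Could a protein lower it by damaging the macrophages instead? It would have to injure a substantial share of them, and the bacilli would then have to lose RNA as a result. But 0.1 μM is only about 1 μg/mL of these proteins, well below the micromolar levels at which membrane-active peptides usually lyse mammalian cells, and serum protects further. Host death also doesn't promptly kill the bacilli, and losing detached cells removes bacterial RNA and DNA together, which largely cancels in the ratio. Toxicity is therefore an unlikely source of a false positive.

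Conversely, residual rRNA in recently killed bacilli could hide real activity. To erase the difference, it would have to stay almost intact for days inside macrophages. Partial decay is more likely, which would shrink the effect without changing its direction. Rifampin will show whether a decline is detectable in this window, although its own effect may be incomplete.

With each donor's medium control set to 1, expect CCL17 to give a ratio below 1 and S100A7 a ratio near 1, so CCL17 should be the lower of the two. Rifampin should also fall below 1. The size of the CCL17 drop can't be predicted from the design, and you should read it as reduced bacterial viability, without equating it to an exact percentage killed or assuming that the protein acts directly on the bacilli.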